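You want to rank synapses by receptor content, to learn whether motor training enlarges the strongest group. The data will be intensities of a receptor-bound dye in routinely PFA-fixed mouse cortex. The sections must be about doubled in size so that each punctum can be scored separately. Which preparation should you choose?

This one doubles brain without visible cracking, making the usual digestion superfluous. Treat sections with 0.033 mg/ml acryloyl-X for one hour. Shake them on ice for 30 minutes in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. Gel for one hour at 37°C, and wash in pure water for three one-hour periods.

Outcomes vary by lab, and another formulation typically damages unsoftened brain in water, so copy this exactly. Once a spare proves intact and uniformly enlarged, rank synapses from unsoftened sections.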